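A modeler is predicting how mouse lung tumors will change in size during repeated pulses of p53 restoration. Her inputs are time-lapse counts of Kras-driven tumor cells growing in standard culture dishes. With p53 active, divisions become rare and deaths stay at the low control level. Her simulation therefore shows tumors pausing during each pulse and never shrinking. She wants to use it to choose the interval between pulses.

Cell number follows dN/dt = (b − d)N, so shrinkage requires the death rate d to exceed the division rate b. Counts give these rates only for the environment in which the cells grew. Plastic can preserve p53-driven arrest while concealing apoptosis, making d too small and potentially ruling out shrinkage by mistake. Therefore, estimate both rates by following Matrigel-embedded colonies, with and without p53 restoration, alongside monolayers. Count deaths in intact gels and confirm apoptosis with cleaved caspase-3. Laboratories disagree about this effect, so check tumor sections with TUNEL before choosing a schedule.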